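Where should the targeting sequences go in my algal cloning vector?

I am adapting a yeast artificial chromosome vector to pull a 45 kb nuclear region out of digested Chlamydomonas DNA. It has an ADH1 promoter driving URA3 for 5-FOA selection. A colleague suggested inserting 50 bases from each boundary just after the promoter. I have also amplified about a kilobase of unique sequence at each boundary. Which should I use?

Use the kilobase pieces, with one before the promoter and the other after URA3, preserving their native order and direction. Leave only a short linker containing a unique restriction site between promoter and gene, and cut there.

Your colleague's hooks might work, but can leave you without clones, and inserting over roughly 130 bp there undermines URA3 expression. With external arms, self-joined vector still causes death on 5-FOA, while your region displaces the cassette and lets cells live.

This rests on limited Streptomyces work, so confirm your junctions and an internal site by PCR.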